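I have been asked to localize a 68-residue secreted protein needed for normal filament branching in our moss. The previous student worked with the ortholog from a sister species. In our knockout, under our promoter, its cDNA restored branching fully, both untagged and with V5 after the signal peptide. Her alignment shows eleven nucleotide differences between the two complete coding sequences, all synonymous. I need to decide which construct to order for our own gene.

I should order the same V5 design with our coding sequence and proceed with ordinary immunostaining.

Borrowing a tag position from an ortholog would normally make me pause with a protein this small. Two proteins can rescue the same mutant while differing in how their ends pack, what charge they expose or how they are cleaved, and then a tag harmless to one can abolish the other's activity. In that case I would want several designs underway and the tagged ortholog held in reserve.

However, all of that requires the proteins to differ. Every substitution here is synonymous, so both genes encode the same precursor, signal peptide included. Her rescue was also done in our knockout, with our processing machinery. The fusion I am ordering is therefore the very molecule she has already shown to work, and alternative tags would solve no problem.

I will keep the promoter and junctions unchanged, pick lines with normal branching as I would after any transformation, and stain them alongside an untagged line to judge background.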